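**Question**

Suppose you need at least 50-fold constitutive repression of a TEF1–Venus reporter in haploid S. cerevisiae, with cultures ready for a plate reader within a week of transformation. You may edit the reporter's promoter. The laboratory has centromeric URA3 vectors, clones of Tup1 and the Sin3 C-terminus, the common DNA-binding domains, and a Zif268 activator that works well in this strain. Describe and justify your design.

**Model answer**

The design must send a silencing activity to one address in a large genome, so the length of that address matters. A site of L bases appears by chance about 2G/4^L times in a genome of G bases. Accidental visits that are harmless when a protein stimulates transcription may become serious when it blocks transcription, because the loss of one essential gene is enough to stall growth.

Converting the existing activator is tempting, but Zif268 recognises nine bases, giving on the order of 90 chance sites. Its fusions to Tup1 or the Sin3 C-terminus fail to give pickable colonies within a week, even at moderate expression from a centromeric plasmid. Off-target repression is the probable cause, although the binding has not been mapped. There would be no cultures to read.

The activator's good health therefore does not qualify Zif268 for a repressor. I would use TetR, which has a 19-base operator and allows normal growth with either domain. I would choose Tup1, because Sin3's C-terminus is empirically much weaker.

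The construct is TetR, a linker containing an SV40 nuclear localisation signal, and Tup1, expressed from the HAC1 promoter on the centromeric vector. Four tet operators go into the TEF1 promoter. Since insertions can alter expression, the baseline is that edited reporter without repressor. Colonies should be ready in two or three days, with repression of about 100-fold or more.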